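Chemical mass balance is meant to divide airborne organic carbon among its sources, using marker compounds. Leaving a minor source such as gas combustion off the list can substantially raise the share blamed on garbage burning, with little change in fit. Probably the listed sources must account for markers that gas supplied.

The wider point is that an omitted contributor's signal gets awarded to those that remain.

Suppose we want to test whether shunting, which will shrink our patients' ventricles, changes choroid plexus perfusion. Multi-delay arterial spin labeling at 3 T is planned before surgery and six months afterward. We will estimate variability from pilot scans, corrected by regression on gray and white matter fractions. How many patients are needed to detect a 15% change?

The source list here lacks cerebrospinal fluid (CSF), although labeled water accumulates there. CSF corresponds to gas, and the plexus, fitted as gray matter, to garbage. The plexus will read high, and because surgery alters the surrounding fluid, the excess may differ between visits. Recruiting more patients would only measure that false change more precisely.

The sample size must therefore wait for a model that includes CSF. Omission adds about 30% in healthy plexus, twice the change sought, and about 10% in cortex. Reanalyze the pilot with gray matter, white matter and CSF columns in 5×5 kernels at each delay. Calculate recruitment from the resulting within-person variability, and use that model at both visits. Do not add the CSF coefficient as an exchange endpoint, because it is contaminated by arteries.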